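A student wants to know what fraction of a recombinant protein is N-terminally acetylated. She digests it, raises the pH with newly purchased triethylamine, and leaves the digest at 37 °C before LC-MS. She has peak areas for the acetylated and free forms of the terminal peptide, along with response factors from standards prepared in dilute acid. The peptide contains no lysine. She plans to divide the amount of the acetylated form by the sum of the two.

**Question 1. Why might her fraction be too high?**

The denominator may omit a third form. Even new or distilled triethylamine can contain acetaldehyde, which condenses with a free N-terminus and adds 26.016 Da. Trimethylamine and tripropylamine do the equivalent at +12.000 and +40.031 Da. The acetylated peptide cannot react this way, so only the free form is depleted. With molar amounts A for acetylated peptide, F for free peptide and S for Schiff base, the correct fraction is A/(A + F + S).

**Question 2. How can she tell whether this happened?**

She should first estimate exposure as amine concentration multiplied by aldehyde fraction, if that fraction is known, and compare it with the peptide concentration. This indicates risk without predicting yield. Headspace GC-MS can test the bottle, whereas proton NMR may miss the traces.

Next, she should search with a variable N-terminal addition of 26.016 Da and extract the signal 26.016/z above the free peptide, where z is the charge. Accurate mass should fit C₂H₂, with shifted b ions and unchanged y ions. Controlled evidence is limited to a few peptides in molar amine. Her yield could be small, and workup may reverse some adduct, although it can survive acidic LC-MS.

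**Question 3. How should she obtain a dependable fraction?**

She should prevent the adduct, since its response factor is unknown. She mixes n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine, waits 20 minutes at room temperature, and uses this on fresh digest. Alongside it, she runs digest with untreated base, without base and with added acetaldehyde as a positive control. Of the unspiked samples, only the one with untreated base should show the adduct. Once it is undetectable after pretreatment, she converts the areas to amounts and reports A/(A + F). If amine-reactive labeling will follow, she should consider another base because n-propylamine competes for the label.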